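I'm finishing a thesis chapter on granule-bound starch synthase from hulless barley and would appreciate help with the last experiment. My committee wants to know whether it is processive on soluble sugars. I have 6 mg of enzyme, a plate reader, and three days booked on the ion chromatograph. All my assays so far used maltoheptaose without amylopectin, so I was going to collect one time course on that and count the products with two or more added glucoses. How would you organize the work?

Order more acceptors before your booking starts, especially maltotriose and something eight to ten glucoses long. Barley's enzyme seems to switch from distributive to processive near a degree of polymerization (DP) of eight, with about a threefold rise in activity. Starting at DP7 makes your first product a much better substrate than your acceptor. You would see extra double additions even if every chain were released.

Before the booking, use the plate reader for coupled ADP assays on every length, at 10 mM acceptor and 1 mM ADP-glucose. Find the jump in initial rate. If that concentration approaches saturation, repeat lower down to get rates for modeling.

On day one, run your two key reactions, one with an acceptor at or above the jump and one with maltotriose. Use 5 mM acceptor, 7.5 mM ADP-glucose and 1 mg/mL enzyme. Allow roughly an hour for DP8 and six for maltotriose, with the first samples at a few percent conversion. Add soluble starch synthase I reactions as a distributive reference.

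On day two, quantify the products in molar terms. Set aside anything sampled after the donor ran out, since ADP can drive reverse transfer. Be wary of growing peaks shorter than your acceptor. Watch for DP7 building up in the maltotriose series, and for a shallow tail in the long series while the acceptor still exceeds its first product.

On day three, put your relative rates k into dc(n)/dt = k(n−1)c(n−1) − k(n)c(n), where c(n) is the concentration of each length. Carry the last measured k forward to longer chains, then raise and lower it. Overlay this distributive prediction on both series at matching glucose incorporation. Because fast recapture also makes tails, extrapolate the long acceptor's fraction of products with multiple additions to zero conversion. An intercept above zero supports processivity.

Tell your committee what happens at each length. Expect a modest effect, with at best about even odds of continuing per step, and explain that retention is inferred rather than observed.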